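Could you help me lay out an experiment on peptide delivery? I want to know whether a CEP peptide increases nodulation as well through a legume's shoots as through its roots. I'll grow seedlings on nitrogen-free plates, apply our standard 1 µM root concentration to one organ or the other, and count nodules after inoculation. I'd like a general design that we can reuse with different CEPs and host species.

Choose the shoot concentration separately for each peptide and host. Matching the doses looks fair, but it can make an effective route look harmful. With SymCEP7 in plate-grown Medicago, 1 µM raises nodule number from roots and lowers it from cotyledon petioles. On those petioles, 100 nM does nothing detectable, and 10 pM to 10 nM raises it. It isn't known how far that reversal extends to other CEPs or legumes, so build in this check.

1. Set up four shoot groups of about 24 plants, receiving water, 100 pM, 10 nM or your 1 µM root dose.
2. Apply 10 µl to the cotyledon petioles no later than inoculation, and top up daily for five days. Keep shoots away from the agar.
3. Alongside them, treat roots with 1 µM or water, beginning about 48 hours before inoculation.
4. Count nodules 14 days after inoculating.

If no shoot dose promotes, try tenfold steps and use the pretreated roots to verify the peptide. If both low and high doses promote, use either. If only the low ones do, take one of those into your comparison of routes.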